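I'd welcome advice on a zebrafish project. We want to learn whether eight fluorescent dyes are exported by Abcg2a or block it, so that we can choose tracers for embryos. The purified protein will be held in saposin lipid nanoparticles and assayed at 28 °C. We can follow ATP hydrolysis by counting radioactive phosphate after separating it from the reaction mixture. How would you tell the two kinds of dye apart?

With dyes, most people would worry about optical interference, but counting separated phosphate avoids it.

I would think harder about moving a spontaneously active protein into a new support. Each compound is then judged against whatever pace the protein keeps there on its own. Binding substitutes the pace of the occupied protein, so the same cargo can register as an activator against a sluggish background and an inhibitor against a brisk one.

If saposin particles make your background brisk, an exported dye could reduce the counts. You would call it a blocker and lose a useful tracer.

I can only suspect this for your protein and scaffold, but reconstitution does reverse the response of human ABCG2. The substrate topotecan speeds hydrolysis in liposomes and slows it in MSP1D1 nanodiscs, probably because the transporter takes longer to close around it. The smaller estrone-3-sulfate speeds up both, so high basal activity doesn't cap the rate.

Make proteoliposomes alongside your particles. In each, compare a concentration series of every dye, including 50 µM, with dye-free, stimulator and inhibitor controls, checking that those controls work on the fish protein. Start with 2 mM ATP and 10 mM MgCl₂. Then classify the dyes by measuring their own accumulation in proteoliposomes with and without ATP, because competition with another substrate would not prove transport.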